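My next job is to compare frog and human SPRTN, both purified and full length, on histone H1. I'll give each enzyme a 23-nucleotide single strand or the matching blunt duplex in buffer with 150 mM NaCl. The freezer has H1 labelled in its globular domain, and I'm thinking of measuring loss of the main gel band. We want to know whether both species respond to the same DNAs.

I need to see tiny products before claiming a species difference. With short blunt duplexes, SPRTN can shave a mere 2 kDa off H1's labelled C-terminus. Our internal dye would remain on the bulk of the protein, possibly leaving the band looking unchanged. For both enzymes I'll therefore use H1 with C-terminal Cy5, cleaned of free dye. I'll begin with Tris-Tricine, stop before the front leaves, and image whole unstained lanes. For either species, a peptide accumulating over no-DNA and inactive-enzyme controls means that the duplex works.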